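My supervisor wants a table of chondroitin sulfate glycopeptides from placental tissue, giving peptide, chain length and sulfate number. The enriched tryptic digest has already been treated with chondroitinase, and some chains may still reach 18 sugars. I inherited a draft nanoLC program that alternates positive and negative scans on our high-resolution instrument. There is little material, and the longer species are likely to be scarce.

What would the negative scans buy me? They are presumably there to preserve sulfate, but I need to ask where it gets lost. Collisional fragmentation removes it extensively, whereas soft ionization seems to leave most of it attached, even on chains this long. Negative spectra would also sequence my peptides poorly and consume cycle time. I am deleting them.

My positive run will use about 1.8 kV, MS1 at 120,000 resolution, and HCD at 30% and 40%. Fragments will establish the peptide, supported by at least three b/y ions, the bare peptide or linker ladder, and m/z 362.11. Only the precursor will establish sulfation. After allowing for adducts and other modifications, I will fit its neutral monoisotopic mass within 10 ppm to peptide + 993.2809 + 379.1115k + 79.9568s, for 6 + 2k sugars and s sulfates.

Limited loss is not zero loss, and direct polarity comparisons are lacking. If lighter precursors largely shadow the elution of those one sulfate heavier, I will soften the source and label my numbers as lower bounds.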